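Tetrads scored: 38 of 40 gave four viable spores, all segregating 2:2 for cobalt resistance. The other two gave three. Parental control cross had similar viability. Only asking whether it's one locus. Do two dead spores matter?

No, they don't matter. You recovered 158 of 160 spores, about 99% viability, and the control cross was similar, so this is ordinary dissection loss.

Your 38 complete tetrads, all segregating 2:2, are strong evidence for a single nuclear locus. Two unlinked genes would give frequent departures from 2:2. Very tightly linked mutations would still behave as one locus, which only matters when you come to identify the causal change.

Report the 38 complete tetrads and note that two with three viable spores were excluded. You don't need to dissect more.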